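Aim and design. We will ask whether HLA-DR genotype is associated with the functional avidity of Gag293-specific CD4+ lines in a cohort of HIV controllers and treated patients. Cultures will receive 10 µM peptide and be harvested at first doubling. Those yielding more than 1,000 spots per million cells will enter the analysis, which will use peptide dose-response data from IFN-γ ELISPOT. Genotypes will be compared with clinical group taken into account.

Each line will contribute its lowest positive concentration, defined as the last dose giving at least twice background, as well as its EC50. Controller and treated-patient lines have similar Gag293 EC50s although controller lines respond at much lower doses, probably through a small high-avidity subset. Any genotype effect of that kind could escape an analysis of midpoints.

Dilutions will span 4 µM to about 10 pM and will be extended for any line still positive at the final step. Several wells per line will receive no peptide, and we will verify that backgrounds are comparable across genotypes and clinical groups.

Larger responses remain detectable at lower doses, and controller lines respond more strongly. An allele common among controllers could thus appear to raise avidity through magnitude alone. We will therefore subtract background, divide each curve by its own top response, and compare all scaled curves by genotype within clinical group.

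A low-dose difference that persists will be reported with EC50. Where scaled curves coincide, avidity conclusions will rest on EC50, with magnitude reported separately.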